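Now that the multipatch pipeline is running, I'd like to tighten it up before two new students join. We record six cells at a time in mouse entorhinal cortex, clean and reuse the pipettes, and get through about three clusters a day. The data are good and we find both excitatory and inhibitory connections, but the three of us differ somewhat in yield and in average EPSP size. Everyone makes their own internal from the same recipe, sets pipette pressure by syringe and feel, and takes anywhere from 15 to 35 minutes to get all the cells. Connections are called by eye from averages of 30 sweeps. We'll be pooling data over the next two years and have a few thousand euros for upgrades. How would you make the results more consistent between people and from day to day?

I'd start with shared internal, measured pipette pressure and a fixed recording timeline. Pressure and timing could plausibly explain your differences, because spilled potassium and nucleotides may depress transmission before recording begins, while the first cells patched dialyse as they wait.

1. Make one large batch of internal, check pH and osmolarity, and freeze single-day aliquots at −80 °C. Overlap old and new batches for a few days.

2. Spend the money on regulators, valves and pressure sensors, or at least digital manometers. Start with about 20 mbar while waiting in the bath and 50 to 70 through tissue, reducing it near the cell, then agree on the lowest values that keep tips clean. Limit and log repeat approaches, since each spills more internal.

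3. Seal all six cells before breaking in together, if your seals tolerate it. Start the connectivity protocol a fixed five minutes later, and log each cell's break-in time.

4. Call connections with one script, using a fixed latency window and a threshold set against baseline noise, and review borderline cases blind to experimenter. Save individual sweeps, and consider 50 with a short train to catch weak, facilitating inputs.

5. Fix the conditions that change amplitude and yield: calcium, bath temperature, flow, sweep interval, membrane potential, slice angle and mouse age. Aim for cells at least 50 µm deep, and record depth, spacing and cell type.

6. Write down exclusion criteria, such as access above 30 MΩ or changing by more than 20%. Standardise cleaning and rinsing, log reuse, and retire tips whose resistance doesn't return to baseline.

Before changing anything, run the script on your existing data. If the differences shrink, they were partly in the calling, since someone who accepts smaller events gets a higher yield and a lower mean EPSP. If they persist, have everyone record from the same animals for a week or two. Should excitatory yield fall with higher pressure or more approaches, interleave slices using internal without ATP and GTP, watching for rundown. These may mask connections even in clean recordings, though that's uncertain in entorhinal cortex. Use the shared animals to train the students too, and include experimenter, animal and protocol version in the pooled analysis.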